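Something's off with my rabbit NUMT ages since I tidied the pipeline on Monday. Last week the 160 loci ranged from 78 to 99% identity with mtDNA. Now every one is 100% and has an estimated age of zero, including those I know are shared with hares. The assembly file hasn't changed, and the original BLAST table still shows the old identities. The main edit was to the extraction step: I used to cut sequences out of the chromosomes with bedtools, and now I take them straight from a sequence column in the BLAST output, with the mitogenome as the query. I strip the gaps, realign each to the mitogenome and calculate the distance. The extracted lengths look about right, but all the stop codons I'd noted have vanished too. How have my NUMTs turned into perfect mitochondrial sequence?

You're almost certainly extracting `qseq` instead of `sseq`. With the mitogenome as the query, `qseq` is the mitochondrial side of each alignment, so you're comparing mtDNA with itself. That explains the perfect identity, the plausible lengths and the missing stop codons, while the table's identities remain correct.

1. Check the `-outfmt` string against the column your script reads. If both sequences are there, look for an indexing slip, since Python counts from zero and awk from one.
2. Switch to `sseq`. If it wasn't saved, rerun BLAST with `-outfmt "6 qseqid sseqid pident length qstart qend sstart send evalue bitscore sseq"`, or go back to bedtools.
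3. Test one locus that was near 78%. The ungapped `sseq` should match the bedtools sequence for the same hit, with its stop codons restored. Minus-strand hits are already oriented to the query, so don't reverse complement them again. For bedtools, put the smaller coordinate first, subtract one from it, and use `-s` with the strand.
4. Regenerate all alignments and ages made since Monday, deleting the intermediate files so nothing stale gets reused.

Each `sseq` covers only one local alignment, so if your 160 loci include merged hits, bedtools remains the better way to recover them whole. It's also worth making the pipeline stop whenever a recalculated identity differs from BLAST's by more than a few percentage points.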